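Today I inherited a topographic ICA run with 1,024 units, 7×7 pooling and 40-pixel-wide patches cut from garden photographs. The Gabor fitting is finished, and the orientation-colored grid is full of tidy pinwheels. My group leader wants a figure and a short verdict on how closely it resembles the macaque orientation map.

A quick verdict from those pinwheels would overstate the resemblance. Macaque cortex tracks visual position smoothly, but this grid does so only locally, letting differently tuned clusters pile onto the same pixels. I need to draw each well-fitted unit at its Gabor center, colored by orientation without smoothing. Then I will test each orientation class for spatial clustering against random placements, and shuffle orientations to allow for uneven centers. If the colors intermingle there, as I expect, I will report that the map is not macaque-like.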